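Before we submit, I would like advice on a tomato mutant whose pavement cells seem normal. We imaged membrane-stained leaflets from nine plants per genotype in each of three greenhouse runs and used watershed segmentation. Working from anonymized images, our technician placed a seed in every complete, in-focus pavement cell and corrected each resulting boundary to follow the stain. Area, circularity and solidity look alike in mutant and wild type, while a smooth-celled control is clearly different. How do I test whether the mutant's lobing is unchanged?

You can go straight to the standard comparison using the table you have. A result like yours can mislead when a program silently drops or fragments large, strongly lobed cells, because a more-lobed mutant then drifts toward wild type while a smooth control still stands out. Your technician, however, seeded every eligible cell and corrected every boundary without knowing the genotype. The difficult cells are already in your data, and there is no reason to retrace a subset.

First, agree with your coauthors on how large a shift in circularity or solidity would be biologically important. Set these margins on biological grounds before running the tests.

Second, confirm the definitions for your methods section. Circularity is 4π × area / perimeter², and solidity is area divided by convex hull area. Smaller values usually reflect stronger lobing.

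Third, average each feature within each plant. That gives you 27 observations per genotype and avoids treating cells from one leaflet as independent. Show these points alongside the cell distributions, so readers can also see the extremes.

Fourth, fit each feature against genotype and greenhouse run. Extract the difference between mutant and wild type with its confidence interval, and see whether the three runs tell a consistent story. Analyze area too, because pavement cells tend to become more lobed as they grow. Report the smooth-celled control as a separate contrast.

Finally, compare the intervals with your margins. If both shape intervals lie wholly inside them, write that the mutant shows no meaningful change in lobing at this stage. If an interval lies wholly beyond a margin, report the change. If it straddles a margin, say that an important effect remains possible, and add plants if you need a firmer answer.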